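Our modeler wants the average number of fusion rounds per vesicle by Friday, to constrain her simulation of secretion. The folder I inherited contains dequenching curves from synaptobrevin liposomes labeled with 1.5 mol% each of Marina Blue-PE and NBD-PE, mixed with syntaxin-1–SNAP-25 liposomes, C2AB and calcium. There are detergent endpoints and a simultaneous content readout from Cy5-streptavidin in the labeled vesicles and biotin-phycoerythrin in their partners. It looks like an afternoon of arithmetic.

The usual route is to convert the plateau into rounds with a dye dilution curve. That credits all dequenching to fusion, yet this reaction can give a far smaller plateau when the other population is labeled. I could be sending her a property of our labeling.

My first job is therefore to move the dyes and Cy5-streptavidin to the syntaxin-1–SNAP-25 side, and the phycoerythrin to the synaptobrevin side. I will make both versions together, match their sizes, protein incorporation, lipid concentrations and probe spectra, and run them in parallel from independent preparations, with unlabeled streptavidin outside.

Next I will calibrate both membranes at several dye densities. FRET efficiency is E = 1 − F/F₀, using donor intensity before and after detergent, corrected for dilution. From density x, one equal-sized round gives a baseline-subtracted, normalized signal of [E(x) − E(x/2)]/E(x), only about 15–20% here.

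She gets an estimate of rounds if the versions agree and calibrated content mixing supports it. Otherwise she gets both datasets, with a warning that even their midpoint cannot constrain fusion.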